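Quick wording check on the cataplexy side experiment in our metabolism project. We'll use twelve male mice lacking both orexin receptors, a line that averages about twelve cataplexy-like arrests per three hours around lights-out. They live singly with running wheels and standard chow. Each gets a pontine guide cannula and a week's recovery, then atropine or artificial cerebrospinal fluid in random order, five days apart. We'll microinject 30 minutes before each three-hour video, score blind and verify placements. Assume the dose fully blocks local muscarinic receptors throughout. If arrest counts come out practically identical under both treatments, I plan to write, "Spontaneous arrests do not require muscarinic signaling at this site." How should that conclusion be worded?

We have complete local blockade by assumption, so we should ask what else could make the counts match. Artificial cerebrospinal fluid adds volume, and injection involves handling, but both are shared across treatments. How many arrests will be left for atropine to prevent? Sharing a disturbance between treatments keeps the comparison unbiased, but does not keep it sensitive. Our figure of twelve describes the line, whereas every video will show a mouse with a pontine implant, infused half an hour earlier. Cataplexy depends on emotional state and on brainstem circuits, and we are disturbing both. If vehicle leaves almost no arrests, the counts will match even if muscarinic signaling is essential.

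We couldn't calculate the loss from these facts. Its scale has been measured experimentally: cannulation plus vehicle tends to leave about one arrest or fewer in three hours, even after a week's recovery. Support for that estimate is limited and the cause is unresolved, but a recording before surgery would expose the fall in our mice.

We should expect counts near zero and word the result as uninformative: “Arrests were too rare under vehicle to determine whether they require muscarinic signaling at this site.” We'll give preoperative counts beside both treatment counts. Our original sentence would need a demonstrably substantial vehicle rate.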